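A schedule built around fast cases makes slow ones appear unresponsive. Prion-infected brain slices from ordinary mice take some twenty weeks to show neuron loss. Stop at a date adapted from faster slices that overproduce prion protein, and they seem unharmed. Extra replicates would only repeat the mistake.

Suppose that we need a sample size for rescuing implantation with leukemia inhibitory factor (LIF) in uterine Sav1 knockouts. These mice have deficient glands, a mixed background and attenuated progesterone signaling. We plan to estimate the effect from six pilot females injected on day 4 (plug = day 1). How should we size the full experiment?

The pilot also holds a slower system to a quicker one's clock, which shrinks the apparent effect.

| Slices | Mice |
|---|---|
| Slow degeneration | Slow progesterone priming |
| Borrowed endpoint | Day 4 injection |
| "No damage" | "No rescue" |
| Look later | Inject later |

An effect near zero would demand enormous groups or end the project. Yet this uterus does become receptive, about one day behind. Base the calculation on a pilot given 50 µg LIF or vehicle on day 5 and scored on day 6, treating each female as one replicate. Decidualization may stay impaired, so budget separately for a diapause test of longer priming in both genotypes, with day 4 ovariectomy, daily progesterone from day 5, and estradiol plus LIF on day 9.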